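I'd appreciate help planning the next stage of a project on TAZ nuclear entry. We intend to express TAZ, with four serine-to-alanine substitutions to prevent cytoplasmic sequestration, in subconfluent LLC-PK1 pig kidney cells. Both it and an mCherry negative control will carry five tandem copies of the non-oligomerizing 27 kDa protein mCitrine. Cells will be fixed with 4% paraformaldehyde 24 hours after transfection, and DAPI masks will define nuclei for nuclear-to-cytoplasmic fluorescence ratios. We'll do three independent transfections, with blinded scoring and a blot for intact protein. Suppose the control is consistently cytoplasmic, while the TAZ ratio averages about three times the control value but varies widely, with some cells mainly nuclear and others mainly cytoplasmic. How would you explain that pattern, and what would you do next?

Let's start with what we measure, which is where mCitrine sits at fixation. Five copies add 135 kDa, so passive entry is very slow. Without active import, we'd expect TAZ to resemble the cytoplasmic control.

Could that bulk also block carrier-mediated passage? Carriers routinely move much larger cargo, and a serious block would not give us mainly nuclear cells. The tag may slow import, but it isn't hiding it.

Could something else supply nuclear signal? Cleaved mCitrine would tend to equilibrate, and the blot checks for it. Entry during mitosis followed by retention could contribute, although the control shows that the tag itself doesn't stay trapped, and retention alone is a less likely explanation for strong enrichment.

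We'd read the pattern as mediated import competing with export, with the balance varying between cells according to spreading, tension, expression and binding partners. The serine substitutions leave those influences in place. Next we'd give both constructs leptomycin B, around 20 ng/ml, or vehicle, and follow them for four to six hours. We expect TAZ to shift towards the nucleus, including in previously cytoplasmic cells, while the control barely moves. Seeing that live in undivided cells would exclude mitotic entry, and we could then map the signals with truncations.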